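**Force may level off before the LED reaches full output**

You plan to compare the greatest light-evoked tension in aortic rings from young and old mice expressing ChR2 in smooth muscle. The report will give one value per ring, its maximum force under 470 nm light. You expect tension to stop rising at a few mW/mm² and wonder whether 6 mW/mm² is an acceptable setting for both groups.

**Assessment:** A plateau at high intensity means that the response is saturated, which is the condition you need for measuring a maximum.

Such intensities cause trouble when the contraction is used to judge L-type calcium channel blockers. Strongly illuminated ChR2 aorta develops nearly all its force even with those channels blocked, so an effective drug can appear to fail. That kind of work calls for less than 0.1 mW/mm² and a nifedipine control.

Your comparison asks only how much force light can evoke at each age. That value stands regardless of how calcium gets into the cells or whether their pH shifts. Staying under 0.1 mW/mm² would yield about 60% of the maximum at best, and could confuse a difference in light sensitivity with a difference in peak force.

**Action:** Measure the light reaching the rings, and keep mounting and resting tension consistent between groups. As with any maximum, see that a further increase in stimulus adds no force at either age. Keep the saturating setting and report the values as maximal light-evoked force.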